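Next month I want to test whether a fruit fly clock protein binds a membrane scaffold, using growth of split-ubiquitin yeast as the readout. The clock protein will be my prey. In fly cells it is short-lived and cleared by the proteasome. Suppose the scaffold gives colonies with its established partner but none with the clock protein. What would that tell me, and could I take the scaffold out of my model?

The obvious first move would be to repeat the plating with fresh transformants. But if yeast also destroys this prey quickly, I could get the same misleading blank every time. Yeast Tco89 and Rts3 look negative on ordinary plates in NMY51 yet give a signal with an MG-132 mixture, probably because it preserves Rts3. I need to check whether that carries over to a fly protein.

I'll copy the whole recipe, 75 µM MG-132, 0.5% DMSO and 0.003% SDS, in selective and growth-control agar. Plain plates and plates with just DMSO and SDS will run beside it. Each gets my pair, the established partner and a negative control prey, for three days at 30°C. I'll also blot both fusions.

Specific growth only on the full mixture, with more clock protein, would support an interaction hidden by degradation. Without a rise in the protein, growth would suggest another drug effect, and a blank would settle nothing. The scaffold stays in my model until I've done this retest.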